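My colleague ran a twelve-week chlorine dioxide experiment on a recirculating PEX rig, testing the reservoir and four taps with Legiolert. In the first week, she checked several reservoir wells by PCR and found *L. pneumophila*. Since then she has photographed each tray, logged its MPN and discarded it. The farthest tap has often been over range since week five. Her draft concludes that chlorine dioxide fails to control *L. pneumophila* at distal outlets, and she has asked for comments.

The conclusion rests on a tap whose growth was never identified. A reservoir can yield true positives while a tap on the same rig repeatedly fills trays with a different bacterium. Photographs cannot distinguish the two, so the unconfirmed series must be labeled presumptive.

She should collect fresh one-liter samples at all five points, set up trays, and concentrate the leftover water for qPCR and BCYE agar plates. Before any tray is thrown away, a random selection of its large and small positive wells needs species-specific PCR, with sampling done at BSL-2. Ten wells that all confirm put the true-positive share at 74% or more with 95% confidence.

Such a tray can be reported with its MPN and the number checked. A single failure means testing the other positives and recounting only those confirmed, or leaving the tray unquantified. Prorating the MPN is invalid because the scale is nonlinear.

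Negative plates and patchy qPCR detections at a saturated tap would suggest interference. Until confirmed counts exist, the draft can claim neither failure nor success.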